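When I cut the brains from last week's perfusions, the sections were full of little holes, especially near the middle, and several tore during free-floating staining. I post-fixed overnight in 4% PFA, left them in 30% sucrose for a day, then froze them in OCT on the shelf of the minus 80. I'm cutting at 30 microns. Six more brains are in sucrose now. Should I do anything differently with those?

Yes, freeze them faster and give them longer in sucrose. Central holes usually mean ice crystals from slow freezing and incomplete cryoprotection.

1. Leave them in 30% sucrose at 4°C until they sink, usually two to three days for mouse brains.
2. Blot them, embed in minimal OCT, and freeze in isopentane cooled with dry ice to about minus 40 to 50°C. Remove once solid to avoid cracking. Powdered dry ice also works.
3. Store sealed at minus 80, then equilibrate in the cryostat near minus 20 for at least 30 minutes. Thirty microns is fine.

Freeze and cut one before committing the other five. If holes persist, examine an unfrozen vibratome section for perfusion damage. Stain last week's remaining sections on charged slides to limit tearing.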